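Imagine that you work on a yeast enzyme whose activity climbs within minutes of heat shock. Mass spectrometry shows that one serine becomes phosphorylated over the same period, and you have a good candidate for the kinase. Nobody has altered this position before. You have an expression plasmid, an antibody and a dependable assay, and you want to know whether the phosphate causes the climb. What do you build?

Most of you will say alanine, because it looks like serine without the hydroxyl. But suppose that change ruins the enzyme. Heat will then do nothing, and you will wrongly credit the missing phosphate.

So build glutamine too. It is bulkier, but it is polar, uncharged and cannot accept the phosphate. At Ser-505 of phospholipase D1, glutamine is the useful replacement because it keeps the resting activity that alanine reportedly destroys. That is a lone precedent with no established mechanism, so your own assay must decide.

Before you heat anything, measure cells carrying mutant, wild type or empty plasmid, with the proteins equally expressed. Subtract the empty-plasmid reading from the others, then divide mutant by wild type. Keep a substitution that gives about one, allowing for replicate scatter, and discard any that gives about zero. If both fail, these mutants cannot answer your question, and resting activity might itself need the phosphate.

Now apply heat, and record absolute rates and fold changes. If the kinase still turns on, phosphorylation drops and your healthy mutant fails to respond, you have evidence.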